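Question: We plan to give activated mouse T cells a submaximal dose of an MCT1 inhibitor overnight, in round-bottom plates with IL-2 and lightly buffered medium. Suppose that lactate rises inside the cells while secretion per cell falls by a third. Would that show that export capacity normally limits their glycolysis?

Best answer: You would be treating a backlog as proof of a bottleneck. Material collects behind any partly closed outlet, whether or not production suffers, and the build-up can even restore outflow. Production may meanwhile slow for another reason.

Lactate leaves with protons, so your cells might acidify, which can slow glycolysis directly and make you overrate export. Lactate itself can also slow glycolysis in mouse T cells, whereas pancreatic cancer cells can tolerate it and compensate. Reports are mixed, so test your own cultures.

Measure intracellular pH with a calibrated dye, and choose a dose that leaves it unchanged. Determine permeability from the initial efflux after a 30 mM lactate load, and test tolerance to added L-lactate at matched pH. Then follow output for about 16 hours in strongly buffered medium. Export limitation is supported if the sustained rate drops in proportion to measured permeability at constant intracellular pH.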